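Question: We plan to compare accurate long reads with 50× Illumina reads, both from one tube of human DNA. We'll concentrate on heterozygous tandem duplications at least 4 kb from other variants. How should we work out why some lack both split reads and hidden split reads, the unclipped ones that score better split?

Best answer: Most people would first worry about genetic differences between samples, but your single tube removes that possibility.

Consider instead that you're interpreting absence after processing a diverse mixture. Such processing can consistently shortchange particular sequences. One microRNA counting panel, for unknown reasons, can miss the most abundant microRNA in induced neurons.

If junction reads go missing like that, you'll blame identical repeats for junctions that are actually novel. Expect around three quarters of unsupported duplications to be distinguishable but crossed by very few correct reads, probably because they sequence badly.

Measure both properties before assigning causes. Build a clean long-read consensus of each allele with 2 kb flanks. Score its read-length breakpoint windows against the reference with and without the duplication. Then count Illumina reads crossing the breakpoint without mismatches or indels, since ordinary depth includes other copies. If under 30% of windows favour the duplication, call it uninformative. If at least half do, with under five clean reads, report probable poor sequencing.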